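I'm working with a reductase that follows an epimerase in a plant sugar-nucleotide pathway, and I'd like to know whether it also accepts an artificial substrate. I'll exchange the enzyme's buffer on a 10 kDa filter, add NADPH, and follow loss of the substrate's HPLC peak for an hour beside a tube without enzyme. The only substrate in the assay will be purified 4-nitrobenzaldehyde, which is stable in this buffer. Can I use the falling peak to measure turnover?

Yes, you can. Peak loss becomes misleading when a reductase is offered a mixture of epimers that can interconvert. There, consumption of one can lower the others, even after the epimerase has been filtered off, and substrates have to be assigned from their products.

Your tube contains a single purified, stable compound with no epimers to turn into. There is no linked pool to drain, and the enzyme's usual place after an epimerase has no bearing on this assay.

Go ahead with your design. Make a calibration curve so that peak area gives concentration, and confirm that the aldehyde is resolved from the cofactor and product peaks. Put the same buffer, substrate and NADPH in both tubes, and stop all samples in the same way. Run replicates, with several early time points. Subtract any loss in the no-enzyme tube, then take the initial linear slope and divide by the enzyme concentration.

You need no extra epimerase controls. Report the corrected rate of disappearance as turnover under these conditions.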